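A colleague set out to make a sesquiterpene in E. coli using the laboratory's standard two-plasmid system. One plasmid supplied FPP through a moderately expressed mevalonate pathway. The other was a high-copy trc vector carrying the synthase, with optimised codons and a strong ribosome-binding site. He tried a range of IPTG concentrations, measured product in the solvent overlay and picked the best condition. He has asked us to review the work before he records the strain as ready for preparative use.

The IPTG series finds the best dose for this construct, but it cannot show that the construct makes enough synthase. IPTG induces both plasmids, so it cannot adjust their balance independently. Good codons and a strong ribosome-binding site do not guarantee sufficient enzyme either. A shortage can cost around two-thirds of the attainable titre, probably in part because unused FPP inhibits mevalonate kinase.

We recommend one rebuild before approval. He should clone the synthase by itself behind T7 on a ColE1-type vector and transform a DE3 lysogen of his strain, which provides the necessary polymerase. The upstream genes belong on p15A under a moderate promoter such as lacUV5. His trc construct should go into the same host, with the same upstream plasmid, as the control.

He should then repeat the IPTG series with both strains, measure titre at 24, 48 and 72 hours, and scale up the better producer. That check matters because the advice rests on few synthases, and some enzymes will gain only slightly.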